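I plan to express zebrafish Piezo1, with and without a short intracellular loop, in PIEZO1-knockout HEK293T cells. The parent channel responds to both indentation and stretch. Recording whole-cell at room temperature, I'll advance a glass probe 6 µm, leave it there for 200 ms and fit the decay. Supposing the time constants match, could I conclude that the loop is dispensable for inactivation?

Contamination by native PIEZO1 would be most people's objection, but your knockout host removes it.

My concern is that you control a position while the channel senses a force. Soft materials relax under constant deformation, so a response can subside simply because its stimulus has. Here the cell relaxes under the probe, and channels may deactivate whether or not they can inactivate. That would draw the two time constants together, and you could dismiss a loop that matters.

This can happen with mammalian PIEZO1, where strongly impaired mutants can look normal when poked, probably for that reason. Results differ between laboratories, and for zebrafish it is only a suspicion, which you should test.

A match would let you say only that poke-evoked decay was not detectably changed. To go further, record both constructs by cell-attached pressure clamp at −60 mV in a high-potassium bath. Apply 500 ms suction steps in 5 mmHg increments, and average the ratio of peak to final current at three near-saturating pressures. Then compare a strong test pulse given from rest with one given straight after 500 ms of mild suction, since inactivated channels resist reopening. Call inactivation normal under stretch only if both measures match the intact fish channel.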